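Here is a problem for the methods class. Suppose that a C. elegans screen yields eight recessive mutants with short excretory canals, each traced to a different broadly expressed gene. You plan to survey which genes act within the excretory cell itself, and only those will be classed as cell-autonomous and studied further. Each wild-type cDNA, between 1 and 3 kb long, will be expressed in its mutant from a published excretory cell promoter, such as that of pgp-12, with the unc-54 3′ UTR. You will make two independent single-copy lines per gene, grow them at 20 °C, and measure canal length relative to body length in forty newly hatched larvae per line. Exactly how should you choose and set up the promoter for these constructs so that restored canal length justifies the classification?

We would ordinarily take the published promoter and read rescue as evidence of autonomy, so let's see where that could mislead us. Recessive mutations should be complemented by wild-type product, and these cDNAs are comfortably small. Single copies avoid the mosaicism and much of the overexpression of arrays, two lines guard against an odd insertion, and relative length accounts for body size.

Timing matters more. We are scoring at hatching, so we need expression during embryonic canal outgrowth. A late promoter could make us discard an autonomous gene, although it could not produce false rescue.

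False rescue could come from expression elsewhere. These genes are broadly expressed, and the canals grow along the hypodermis, so a little product in neighbouring cells might suffice. Published specificity in larvae does not establish specificity in embryos or in our construct. Flanking enhancers could contribute, and the customary unc-54 3′ fragment can itself drive expression in the posterior intestine. Both lines could share such leakage, so their agreement would not exclude it.

We should therefore use the pgp-12 promoter at one defined insertion site, with two precautions. First, we follow each cDNA with an SL2-linked nuclear fluorescent reporter and require expression confined to the excretory cell from early outgrowth through hatching, changing promoter if it fails. Second, for every gene that rescues, we test the identical construct without the promoter at the same site, since leakage too faint to see might still be functional.

We then class a gene as cell-autonomous when both lines rescue and the promoterless version does not. We can expect most of those controls to stay mutant and be fairly confident in the positive calls, while genes that fail to rescue remain unresolved.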